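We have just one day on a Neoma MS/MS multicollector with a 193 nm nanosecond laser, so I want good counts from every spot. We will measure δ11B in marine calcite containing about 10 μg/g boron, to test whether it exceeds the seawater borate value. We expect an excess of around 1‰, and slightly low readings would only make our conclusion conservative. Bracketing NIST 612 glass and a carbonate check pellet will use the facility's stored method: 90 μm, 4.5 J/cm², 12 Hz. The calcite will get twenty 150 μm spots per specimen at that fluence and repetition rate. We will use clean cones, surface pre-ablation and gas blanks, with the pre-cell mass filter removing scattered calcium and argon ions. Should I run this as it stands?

A real 1‰ excess would appear as calcite reading above borate while the check pellet returns its accepted value. The question for this plan is whether an analytical bias could produce the same result.

Scattered calcium and argon ions are the obvious candidate, but the pre-cell filter removes them. Pre-ablation addresses surface contamination, and clean cones and gas blanks address background. Twenty spots should give adequate precision, since even 1‰ scatter would leave a standard error near 0.2‰. Averaging does nothing, however, for a shared offset.

The change in spot size could create one. At equal fluence and repetition rate, a 150 μm spot removes about 2.8 times as much material as a 90 μm spot. That brings the calcite's boron signal closer to that of the more boron-rich glass, but it also delivers much more calcium carbonate to the plasma. Loading can alter mass bias in the plasma and interface, which a downstream filter cannot undo, and crater geometry can alter fractionation during ablation. An offset approaching 1‰ is plausible, although unmeasured here.

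The pellet would not reveal it, because agreement at 90 μm validates the glass calibration only under those conditions. Nor can the error be assumed conservative. The familiar low readings come from the scattered ions being filtered out, and nothing stated fixes the sign of the remaining bias. A positive offset could create the excess, while a negative one could erase it.

Shrinking the calcite spots would sacrifice nearly two-thirds of the counts, whereas enlarging the reference spots costs little time. I would therefore revise the stored method and run the glass, pellet and calcite all at 150 μm, with the same fluence and repetition rate. Before starting the specimens, confirm that the pellet reads within a few tenths of a per mil of its accepted value at that setting.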